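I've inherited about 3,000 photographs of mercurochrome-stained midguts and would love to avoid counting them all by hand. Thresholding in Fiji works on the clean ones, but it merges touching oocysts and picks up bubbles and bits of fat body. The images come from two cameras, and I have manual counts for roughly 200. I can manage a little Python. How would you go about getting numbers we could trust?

I'd fine-tune Cellpose, which separates touching round objects well and needs little Python. Rescale both cameras' images to the same microns per pixel, then correct its outlines on 30 to 50 images, including crowded and uninfected guts. Leave bubbles and fat body unlabelled so it learns to ignore them.

Keep at least 100 of your counted images out of training and tuning. Plot automated minus manual counts against burden for each camera, and check negatives separately, because one false oocyst changes prevalence. Have someone recount 30 blind, and aim to match the agreement between people.

Then run the full set, saving overlays and reviewing zeros, very low counts and crowded guts by eye. If Cellpose struggles with debris, try ilastik pixel and object classification, with a watershed to split clumps.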